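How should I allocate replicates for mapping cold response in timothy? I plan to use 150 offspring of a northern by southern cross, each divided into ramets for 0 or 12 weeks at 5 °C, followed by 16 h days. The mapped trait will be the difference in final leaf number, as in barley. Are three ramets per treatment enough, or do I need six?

Best answer: Timothy's genetic variability won't confound the paired treatments, because each compares copies of one genotype.

Before buying precision, though, ask whether a score adopted from another crop carries the signal. Replication reduces noise, but cannot restore a difference that the score doesn't register.

Your leaf difference could be near zero both in offspring that need cold and in those that ignore it, so you could miss important loci even with six ramets. In timothy, an unchanged final leaf number often accompanies a strong heading response.

Map heading date, heading success and generative tiller percentage instead. Follow plants for about 100 days, keep non-headers in the analysis as such, and don't count elongating stems with vegetative tips as flowering. Estimate the variation among ramets for these traits in a pilot, and set replication from that. Hold and report the 16 h photoperiod, because at 20 h northern types can flower unchilled, which could hide the contrast you want to map.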